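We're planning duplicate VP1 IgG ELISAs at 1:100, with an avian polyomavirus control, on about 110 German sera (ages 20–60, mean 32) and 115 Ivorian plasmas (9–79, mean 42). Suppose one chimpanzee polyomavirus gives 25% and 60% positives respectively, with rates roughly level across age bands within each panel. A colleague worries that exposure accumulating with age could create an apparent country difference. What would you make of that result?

I can see why age comes up, since the Ivorian panel is ten years older on average and polyomavirus antibodies can accumulate through life. But to explain a 35-point gap, prevalence would have to rise by roughly 3.5 points per year, which would be unmistakable across the age bands. Instead, it is about level in both panels. Small bands could conceal a gentle slope, but that would account for only a few points.

I then follow the samples through the assay, because country also coincides with serum versus plasma. Plasma brings fibrinogen and an anticoagulant. Citrate solution slightly dilutes the antibody, which works against the observed difference. EDTA or citrate could bind the calcium that stabilises VP1 assemblies, but after a hundredfold dilution little remains, and the pentamers themselves do not depend on it. Fibrin or storage aggregates could stick to the wells, although this should affect the avian antigen too.

Finally, I consider what else the coated well presents: plastic, blocker and traces of the expression host. Higher total IgG or more antibodies to those materials could raise Ivorian readings, and the conjugate would report them all. This would need to turn about 40 Ivorian samples falsely positive to explain the gap. A similarly prepared avian VP1 shares those features, so background on that scale should be obvious there.

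With that control low in both panels, I would read this as a real difference in seroreactivity that age does not explain, about 35 points with a rough 95% interval of 23–47. I would show your colleague the comparison restricted to ages 20–60 and an age-adjusted estimate, expecting little change. The flat profiles fit exposure mostly early in life, more commonly in the Ivorian group. The antibodies could reflect a related human polyomavirus, so they do not by themselves demonstrate transmission from chimpanzees.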